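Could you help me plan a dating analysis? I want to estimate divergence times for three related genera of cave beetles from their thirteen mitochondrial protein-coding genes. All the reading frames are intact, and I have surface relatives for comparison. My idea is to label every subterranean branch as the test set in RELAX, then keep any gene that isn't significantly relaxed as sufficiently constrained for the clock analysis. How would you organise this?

Screening with one subterranean test set is the usual route, but it can pass a gene that has lost constraint in one genus. RELAX assigns all test branches a single intensity, K, so intensification in one lineage can mask relaxation in its close relative, even in a shared habitat. Your dates would then rest on an assumption that fails for part of the tree.

Fix the three genera as subclades now, provided each is well supported. For every gene, run the pooled test and then one test per genus. Use identical surface branches as the reference throughout, excluding the other cave genera from it. Correct the p-values across genes and genera.

Compare each genus with the pooled fit, reading K below 1 as relaxation and above 1 as intensification. Where directions agree, retain the pooled summary. Where they are significantly opposed, record the genera separately.

Set aside genes significantly relaxed in any genus, and take the remainder forward to your normal saturation and clock-model checks.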